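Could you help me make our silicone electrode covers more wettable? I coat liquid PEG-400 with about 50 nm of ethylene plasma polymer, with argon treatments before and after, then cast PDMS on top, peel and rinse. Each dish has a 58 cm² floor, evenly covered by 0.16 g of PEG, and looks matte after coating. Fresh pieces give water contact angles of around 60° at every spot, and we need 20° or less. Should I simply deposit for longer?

Yes, a thicker deposit is the sensible next step. The fault to exclude first is excess liquid. When PEG is deeper than roughly 50 μm, the skin stays incomplete or is lost during casting, probably because its wrinkles cannot rest on the floor. The peeled face then reads near 115°, like bare silicone.

Your 0.16 g, divided by a density of 1.123 g/cm³ and an area of 58 cm², corresponds to about 25 μm. That is within the working range of 20–30 μm, and the matte finish agrees, so keep preparing the dishes as you do now.

Aim for about 200 nm of plasma polymer. If your deposition rate is steady, this will take about four times as long, which you can confirm by measuring the film on a silicon chip coated alongside. Keep the power, gas flow and both argon treatments unchanged. Cast, peel and rinse as before, then measure several spots per piece. Make the covers within about a week of use, since wetting weakens over months.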